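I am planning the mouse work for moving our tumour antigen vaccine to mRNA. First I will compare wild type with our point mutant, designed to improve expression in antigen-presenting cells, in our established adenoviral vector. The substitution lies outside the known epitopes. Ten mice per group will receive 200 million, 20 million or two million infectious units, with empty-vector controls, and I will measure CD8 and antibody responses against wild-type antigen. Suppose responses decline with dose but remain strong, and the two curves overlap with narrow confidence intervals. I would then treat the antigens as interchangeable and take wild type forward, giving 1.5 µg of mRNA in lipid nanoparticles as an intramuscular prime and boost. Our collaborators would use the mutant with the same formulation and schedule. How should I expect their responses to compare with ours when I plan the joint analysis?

Overlapping curves can simply mean that both vaccines have hit a ceiling, but your responses fall with dose, which argues against that. Narrow intervals make a large hidden difference unlikely, and the empty vector accounts for nonspecific responses. With the substitution outside known epitopes and both groups tested against wild-type antigen, biased detection is also a small concern. I would believe that the two perform alike in adenovirus.

Carrying that conclusion to mRNA requires the same step to limit the response in both systems. An adenoviral vector transcribes antigen message for days or longer, including in cells that can supply protein to dendritic cells for cross-presentation. Poor expression within the antigen-presenting cells themselves may then matter little. Lowering the dose mainly reduces the number of infected cells, along with innate stimulation, while each infected cell still expresses from a strong promoter. Your titration could therefore lower responses without ever testing the weakness that the mutation was designed to repair.

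With 1.5 µg of mRNA, cells receive a finite, short-lived supply of message, and antigen-presenting cells at the injection site and in draining nodes are important recipients. The protein they obtain from each message could now be limiting. If so, the mutant would give stronger responses, perhaps most visibly in CD8 cells after the prime. Because only your collaborators would have it, that advantage would be inseparable from differences between your mice, handling and assays. Pooling would blur it, and adjusting for laboratory would remove it, while you carried on with the weaker antigen.

I would expect their responses to match or exceed yours, with a real possibility of a substantial advantage, although these data cannot give its size or guarantee its direction. Plan the joint analysis with the antigens as separate treatments, and add a mutant arm beside wild type in your own first mRNA experiment, at the intended dose and schedule, before choosing which to take forward.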